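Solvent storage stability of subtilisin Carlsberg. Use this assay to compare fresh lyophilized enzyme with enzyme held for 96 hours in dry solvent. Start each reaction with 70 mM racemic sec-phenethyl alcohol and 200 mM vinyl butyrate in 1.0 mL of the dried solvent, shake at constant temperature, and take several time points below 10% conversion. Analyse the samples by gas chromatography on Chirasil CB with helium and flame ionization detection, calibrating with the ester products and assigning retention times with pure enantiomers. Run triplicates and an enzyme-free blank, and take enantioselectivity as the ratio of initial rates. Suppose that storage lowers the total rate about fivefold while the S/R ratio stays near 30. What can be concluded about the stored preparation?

The comparison depends on errors affecting the two preparations, and the two enantiomers, alike. Enantiomeric esters have identical flame ionization responses, so calibration cancels in S/R. Both alcohols also compete for the same acyl-enzyme in one vessel, so the amount of active enzyme cancels too. Depletion of the faster enantiomer lowers a true ratio of 30 only to about 27 at 10% conversion, and less at earlier points.

Uncatalysed reaction would not cancel, since it contributes proportionally more to the slow R rate of the weaker preparation. However, it should be very slow with these reagents, and the blank measures it. A substantial background would also pull the stored ratio downward, which is not seen.

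Hydration may differ, because 96 hours in dry solvent can strip water from the powder. That could contribute substantially to the slowing, but it is an effect of the storage being tested and does not invalidate the comparison.

For equal enzyme loadings, the stored preparation retains about 20% of its transesterification activity, with essentially unchanged enantioselectivity of about 30 in favour of S. The assay does not distinguish fewer working sites from uniformly slower ones, or establish whether the loss is reversible.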